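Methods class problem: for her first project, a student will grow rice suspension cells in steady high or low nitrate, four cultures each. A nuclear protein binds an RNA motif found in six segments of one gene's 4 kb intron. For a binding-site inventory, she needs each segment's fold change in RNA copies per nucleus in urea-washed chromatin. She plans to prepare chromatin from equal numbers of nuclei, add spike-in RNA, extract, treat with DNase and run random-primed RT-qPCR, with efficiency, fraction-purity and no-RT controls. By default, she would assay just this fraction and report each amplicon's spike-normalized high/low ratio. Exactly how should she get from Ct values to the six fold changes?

Before doing the arithmetic, you need to know whether her preparation preserves the quantity she wants. Urea strips loosely associated RNA, but her target is explicitly what remains in washed chromatin. Nitrate might change transcription, splicing or intron decay, and the protein might protect some segments, but all of these produce real changes in the copies she is counting. She would need other fractions only to explain them.

Bound protein should not obstruct reverse transcription, because denaturing extraction removes it. Random priming and RNA structure give the segments different cDNA yields, but these cancel when each amplicon is compared with itself across conditions. DNase treatment can lose RNA or carry inhibitors forward, which the spike-in tracks, while the no-RT controls reveal surviving DNA. The spike cannot track chromatin lost before its addition, but nothing here suggests that such losses depend on nitrate, and random losses will appear in the scatter among cultures.

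She should therefore average technical replicate Cts within each culture. For each segment in each culture, she then calculates y = Ct(spike) × log2 E(spike) − Ct(segment) × log2 E(segment), where E is the measured amplification factor per cycle, equal to 2 for perfect doubling. With equal nuclei and equal spike additions, y is log2 copies per nucleus plus a constant specific to that amplicon.

Subtracting the mean y of the four low-nitrate cultures from that of the four high-nitrate cultures removes the constant and gives a difference d. The fold change is 2^d. For example, at perfect efficiency, a segment appearing two cycles earlier in high nitrate with an unchanged spike has risen fourfold. Her confidence limits come from a two-sample t interval on d, with both ends transformed in the same way. Further normalization to an exon or housekeeping transcript would change the quantity being measured.

Her default carries little risk of misleading this inventory, so she should go ahead with chromatin alone and report the six spike-normalized ratios.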